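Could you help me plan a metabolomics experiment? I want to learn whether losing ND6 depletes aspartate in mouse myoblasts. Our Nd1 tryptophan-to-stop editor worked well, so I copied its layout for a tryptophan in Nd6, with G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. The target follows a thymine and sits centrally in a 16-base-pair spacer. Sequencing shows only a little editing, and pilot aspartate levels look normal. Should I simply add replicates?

Reporting that ND6 is dispensable for aspartate would mistake a mostly unedited culture for a knockout, and more replicates would not fix that. Your copied layout is the likely problem. ND6 is the only mouse mitochondrial protein whose coding sequence lies on the heavy strand. Tryptophan stops edit the noncoding strand, so your cytosine is on the light strand.

First, swap the halves. Put G1333-C on the heavy-strand TALE, opposite the cytosine, and G1333-N on the light-strand TALE. Evidence for light-strand targets is thin, so compare both layouts by sequencing sorted cells after a week.

Next, sequence the whole mitochondrial genome. Divide mean non-target cytosine-to-thymine frequency by the untreated value. If it is several times background, reduce expression by joining the monomers with T2A, placing a hammerhead ribozyme between the stop codon and polyadenylation signal, or both. Otherwise, damage to other respiratory genes could explain any aspartate loss.

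Finally, recheck target editing, repeat transfection until the stop approaches homoplasmy, and only then compare metabolites with matched controls.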